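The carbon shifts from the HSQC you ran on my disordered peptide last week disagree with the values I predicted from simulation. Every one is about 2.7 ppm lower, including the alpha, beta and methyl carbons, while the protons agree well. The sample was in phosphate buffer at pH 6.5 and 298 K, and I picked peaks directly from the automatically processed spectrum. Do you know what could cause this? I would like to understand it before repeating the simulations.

This is almost certainly a carbon referencing offset, so there is no need to repeat your simulations. Automatic processing commonly puts carbon on the TMS scale, whereas protein shift predictors use DSS. Shifts on the TMS scale come out about 2.66 ppm lower, with protons essentially unaffected, just as you see.

You can confirm and correct it using the existing data:

1. Divide the carbon reference frequency by the proton one in the processing parameters (SF for each dimension in TopSpin). A ratio of 0.25145020 means TMS, while 0.25144953 means DSS.
2. If the sample contains DSS, set its methyl proton signal to 0 ppm. Otherwise, use water at about 4.77 ppm for 298 K.
3. Multiply the corrected proton zero frequency by 0.251449530 and enter that as the carbon reference frequency.
4. Pick the peaks again or update your list. For a quick comparison, simply add 2.66 ppm to every experimental carbon shift.

If the spectrum turns out to be on the DSS scale already, check the reference used for your predictions, particularly if they came from DFT.

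Use the corrected values for any secondary structure analysis, because residual structure in a disordered peptide often moves shifts by under 1 ppm. Adding about 0.1 mM DSS to your next sample will give you a direct reference.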